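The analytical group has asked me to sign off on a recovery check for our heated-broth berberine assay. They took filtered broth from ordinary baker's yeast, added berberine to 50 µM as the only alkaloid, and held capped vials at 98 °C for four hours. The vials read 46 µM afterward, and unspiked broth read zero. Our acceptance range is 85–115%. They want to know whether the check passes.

I should pass the check using the usual calculation: (46 − 0)/50 gives 92% recovery, which is within range.

A shortfall after four hours would deserve longer heating if the broth had started with canadine, because canadine disappears early and probably lingers as partly oxidized forms that yield berberine slowly. These vials received only berberine, which is already fully converted, and baker's yeast makes no precursor. Nothing is waiting to become product, so I will sign off on the four-hour result as it stands.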